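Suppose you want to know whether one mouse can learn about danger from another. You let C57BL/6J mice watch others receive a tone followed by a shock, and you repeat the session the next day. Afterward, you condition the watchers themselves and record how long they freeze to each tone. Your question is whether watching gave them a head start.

These freezing scores arise from what a mouse saw, what it felt, and how it lived between sessions. You might cage watchers singly to sharpen their social interest, but in this strain, isolation beginning only a day beforehand weakens later fear acquisition. So keep about four familiar cagemates together for two to four weeks, reunite them between observations, and separate them only briefly for procedures, with about 15 minutes alone before testing. The evidence is limited to young mice, so check your own by crossing housing with observation.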